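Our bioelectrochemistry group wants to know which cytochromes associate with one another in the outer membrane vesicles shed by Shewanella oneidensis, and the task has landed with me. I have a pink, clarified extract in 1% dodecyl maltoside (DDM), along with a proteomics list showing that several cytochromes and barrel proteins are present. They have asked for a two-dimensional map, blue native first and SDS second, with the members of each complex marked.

I will be calling partners from spots stacked in one column, so horizontal streaking would cost me the answer. That is a risk if I simply add dye and load. The detergent dissolved the vesicles' lipid along with their protein, and that lipid is suspected of spoiling native separation. Neither pelleting debris again nor desalting is likely to get rid of it.

Dilution followed by ultrafiltration is worth trying. Its support is qualitative and comes from one Bacteroidetes species, so my first run must also test it in Shewanella. Everything stays cold.

1. I hold back some extract as the untreated reference.
2. I take two regenerated cellulose concentrators rated at 100 kDa. Our 30 kDa units would retain the roughly 70 kDa DDM micelles.
3. For each, I combine 150 µl of extract with 1.35 ml of native sample buffer containing 0.5% DDM.
4. I reduce each to 150 µl at around 3,000 × g, pausing often to mix gently and saving the flow-through.
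5. I give one of them a second round with 0.1% DDM buffer.
6. I measure protein afresh and match the loads. As I am about to load, I add one part Coomassie G-250 to four parts detergent by mass. For 20 µl at a nominal 0.5% DDM, that is 0.5 µl of 5% dye.
7. I run all three samples through both dimensions.

I will adopt whichever gives neat columns of spots with the least washing, including none if the reference looks good. Small cytochromes could escape through the membrane, so the flow-through gets a gel as well. Complexes that appear only after washing may be fragments, and I will label all native sizes as estimates.

Should streaks remain or my target prove scarce, the fallback is a glycerol gradient with detergent throughout, from which I would run the fractions richest in cytochrome.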